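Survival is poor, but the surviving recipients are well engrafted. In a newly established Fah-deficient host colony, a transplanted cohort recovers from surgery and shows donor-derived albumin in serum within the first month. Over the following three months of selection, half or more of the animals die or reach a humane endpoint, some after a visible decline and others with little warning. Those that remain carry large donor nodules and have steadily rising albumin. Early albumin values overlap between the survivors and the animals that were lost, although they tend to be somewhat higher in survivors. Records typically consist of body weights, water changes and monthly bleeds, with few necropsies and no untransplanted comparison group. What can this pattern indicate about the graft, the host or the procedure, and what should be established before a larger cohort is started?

The likeliest explanation is that the graft works but NTBC withdrawal is too harsh, so hosts fail before enough donor tissue has grown to support them. In rats especially, weight tracks liver injury poorly, so weight-triggered rescue can come too late. Somewhat higher early albumin in survivors fits this, although studying survivors alone overstates success. Good recovery makes surgery an unlikely cause.

First, plot each death against water changes and weights. Losses late in withdrawal or just after restarting call for shorter withdrawals and earlier rescue. Sudden deaths may reflect hypoglycaemia, bleeding or renal injury, and ascites can conceal weight loss. Deaths during sustained NTBC cover suggest inadequate dosing, infection or a problem in the line, so check drug preparation and intake, and screen for pathogens, especially if losses cluster by cage or hosts are immunodeficient. Falling albumin before death would instead suggest graft loss.

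Before scaling up, run a small study comparing current and gentler cycling, each with transplanted and untransplanted animals, plus a group on continuous NTBC. For rats, try fixed cycles of 7 days at 0.2 mg/L and 4 days at 5 mg/L, starting a week before transplantation. Even at this dose, slightly longer injury phases can kill, so calibrate for your colony using ALT and AST. Weight-guided cycling remains workable in mice. Weigh and score daily, restoring full NTBC early at about 10% loss or any clinical decline. Necropsy every loss, with liver and kidney histology and FAH staining. Sparse grafts in casualties favour gentler selection or better cell delivery, whereas large grafts point towards kidney disease, infection or tumours.

Expand once a schedule gives acceptable survival with rising albumin, even if repopulation takes longer.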